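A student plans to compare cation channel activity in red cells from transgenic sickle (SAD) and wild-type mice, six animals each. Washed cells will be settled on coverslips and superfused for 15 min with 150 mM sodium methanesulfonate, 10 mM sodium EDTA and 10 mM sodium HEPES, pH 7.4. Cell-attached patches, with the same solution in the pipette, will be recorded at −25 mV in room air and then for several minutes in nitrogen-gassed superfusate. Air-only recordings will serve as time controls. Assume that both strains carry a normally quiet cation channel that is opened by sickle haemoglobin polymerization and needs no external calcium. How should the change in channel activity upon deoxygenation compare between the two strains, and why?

I'll start with the oxygen. Nitrogen-gassed superfusate draws it from the cells in both strains, but only SAD haemoglobin then polymerizes, so only SAD cells supply the channel's trigger.

Could the 15 minute wash remove that trigger? Chloride leaves in this medium, and if nothing replaced it, the cells would become alkaline, raising oxygen affinity and discouraging polymerization. However, methanesulfonate is a small monovalent anion that should enter through band 3 and limit that shift. Haemoglobin stays inside at high concentration, and SAD haemoglobin polymerizes readily, so I doubt the response would be abolished under nitrogen.

Next I follow the current. EDTA removes external calcium and magnesium, but this channel needs no external calcium, and abundant pipette sodium can carry the charge. The lack of divalent ions may make seals harder to hold, but that affects both strains, and the air-only recordings would reveal deterioration. Without calcium entry, Gardos channels should contribute little to the openings counted.

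I expect deoxygenation to increase channel activity (NPo) clearly in SAD patches within minutes, while wild-type patches and air-only controls stay near their quiet baseline. Both strains have the channel, but only SAD cells form the polymer that opens it.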